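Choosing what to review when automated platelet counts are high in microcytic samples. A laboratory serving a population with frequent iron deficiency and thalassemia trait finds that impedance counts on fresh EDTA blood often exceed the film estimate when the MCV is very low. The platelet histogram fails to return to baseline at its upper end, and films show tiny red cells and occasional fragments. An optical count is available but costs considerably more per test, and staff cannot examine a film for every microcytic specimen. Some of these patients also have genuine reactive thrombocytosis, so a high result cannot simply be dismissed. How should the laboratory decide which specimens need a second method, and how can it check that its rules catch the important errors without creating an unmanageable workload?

Trigger the optical count on evidence of interference, since tiny red cells and fragments are being counted as platelets. Start with microcytic specimens showing a histogram that fails to return to baseline, a fragment or platelet distribution flag, or an unexplained change from previous counts. Add any MCV below about 65 fL. Include normal counts, because the most dangerous error is masked thrombocytopenia.

Release high counts with clean histograms, and reserve films for suspected schistocytes, clumps or unexplained disagreement.

To validate, run both methods on about 200 consecutive microcytic specimens, including unflagged ones, and add some known thrombocytopenic cases. Define an important error beforehand, such as a difference above 20% or one that changes management. Compare misses and workload at MCV cutoffs of 60, 65 and 70, choose the cheapest rule that misses nothing dangerous, and audit about 20 released specimens monthly.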